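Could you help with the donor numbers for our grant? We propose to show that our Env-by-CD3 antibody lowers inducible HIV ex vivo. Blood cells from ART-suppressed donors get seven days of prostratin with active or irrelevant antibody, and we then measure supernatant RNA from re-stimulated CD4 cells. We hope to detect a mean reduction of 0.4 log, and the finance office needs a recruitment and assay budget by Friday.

Budget for donors who cannot show your effect. Prostratin, as a PKC agonist, may itself lower re-stimulated RNA and mask the antibody. If that happens in half, your 0.4 log averages about 0.2, requiring roughly four times the donors at unchanged variance. That fraction is poorly established, so cost several scenarios and update it as donors accrue.

Above all, fund four replicated arms per donor, since a separate pilot cannot identify who is affected. Run vehicle (V), prostratin only (A), prostratin with irrelevant antibody (C), and prostratin with dose-matched active antibody (T), all under antiretrovirals. Re-stimulate equal viable CD4 numbers for three days.

Specify now that donors are flagged when A/V drops beyond replicate variation. Check that C/A is close to one and C is well clear of the quantification limit. Estimate reduction as 100 × (1 − T/C), with medians and a rank test.

Promise both pooled and grouped results, with flagged nulls labeled inconclusive. Do not propose screening donors out, because flagging has not been shown to predict non-response.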